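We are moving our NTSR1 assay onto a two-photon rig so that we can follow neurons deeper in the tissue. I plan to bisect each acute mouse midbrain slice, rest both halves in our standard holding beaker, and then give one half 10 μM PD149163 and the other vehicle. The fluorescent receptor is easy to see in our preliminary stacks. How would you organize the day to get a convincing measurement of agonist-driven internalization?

Your most important change is to the beaker, which should contain 1 μM SR48692. The blade probably triggers neurotensin release, allowing receptors to internalize while the tissue rests. Pairing will not rescue the lost signal, because both halves lose surface receptors, and imaging deeper does not guarantee an unaffected cell.

1. Give both halves the antagonist during their half hour of recovery at 33 °C and for their entire wait at room temperature.
2. Switch each half to carbogenated ACSF without drugs, at 31–34 °C, only when its turn comes. Match the washout times.
3. Collect a starting stack, introduce agonist or vehicle, and return at 15, 30, 45 and 60 minutes.
4. Calculate each half's change in puncta, then compare the pair.

The block is reversible, and your dose is high enough to work through what remains. I would be more cautious about deriving rates or an EC50 this way. Evidence for the advantage is still informal, so spend an early session stimulating pairs in which only one half was pretreated.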